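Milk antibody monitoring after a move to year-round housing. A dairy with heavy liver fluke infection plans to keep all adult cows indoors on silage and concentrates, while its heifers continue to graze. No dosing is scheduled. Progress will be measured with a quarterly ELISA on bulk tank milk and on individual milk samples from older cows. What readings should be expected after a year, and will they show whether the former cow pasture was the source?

The usual approach is to expect negative milk and to read continuing positives as continuing exposure of the cows. This fails because milk antibodies, like serum antibodies, do not date infection. In some heavily infected Danish herds, housed cows are positive years after leaving pasture, probably because flukes acquired as heifers survive untreated.

Expect that older cows may stay positive, and that they and any infected replacements may keep the tank positive. Such readings neither implicate nor clear the former pasture. Faecal antigen and eggs can persist indoors too.

To locate transmission, reconstruct grazing and treatment by age group, including heifer years and dry periods. Identify untreated, seronegative heifers and cows in spring, and retest them individually about four weeks after the heifers are housed. Judging the former pasture requires negative animals that graze it and have no other exposure.

If heifers alone convert, try directing treatment and grazing changes at them first, while retesting negative cows. If housed cows convert, look for fresh forage or outdoor access and extend control to them.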